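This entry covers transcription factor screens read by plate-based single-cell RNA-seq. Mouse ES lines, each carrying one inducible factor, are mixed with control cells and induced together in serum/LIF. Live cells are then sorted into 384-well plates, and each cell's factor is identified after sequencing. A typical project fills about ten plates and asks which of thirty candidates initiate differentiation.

Sort the main plates about 24 hours after induction.

1. Do not extend induction to overcome LIF. Potent factors change expression within a day, and their cells then become rare through slower division and death. Later sorts fill your limited wells with unresponsive cells.
2. Verify the schedule for each new line, because it has little validation across backgrounds. Assay markers, counts, and death for separate strong and weak factors at 12, 24, 48, and 72 hours, and adopt the earliest clear response.
3. Budget wells for attrition. A daily deficit of one doubling turns an expected 100 cells into roughly 50 on day 1 and a dozen on day 3.
4. Sort any extra plates near 72 hours, since some factors act slowly. Preserve the early hits, because later absence may simply reflect cell loss.
5. Exclude the induced genes before comparing profiles with controls, so that overexpression alone cannot create a hit.
6. Record wells per factor alongside scores, and retest shrinking lines alone, because a handful of cells cannot establish inactivity.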